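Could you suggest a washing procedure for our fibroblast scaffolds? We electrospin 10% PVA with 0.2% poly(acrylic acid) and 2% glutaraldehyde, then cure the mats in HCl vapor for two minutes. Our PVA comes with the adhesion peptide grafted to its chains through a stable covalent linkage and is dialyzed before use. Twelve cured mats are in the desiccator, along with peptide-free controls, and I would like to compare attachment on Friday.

Wash them as usual. The first liquid matters when free peptide is simply blended into this formulation. Water or medium then leaches it out, so those mats need 12 hours in 1 M NaOH before any wash. Your peptide is already bonded to the polymer that forms the crosslinked fibers, so that treatment is unnecessary.

Rinse out the acid with buffer, then change into medium until the pH matches that of fresh medium. Sterilize the mats, check an extract for cytotoxicity, and seed them alongside identically washed controls.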